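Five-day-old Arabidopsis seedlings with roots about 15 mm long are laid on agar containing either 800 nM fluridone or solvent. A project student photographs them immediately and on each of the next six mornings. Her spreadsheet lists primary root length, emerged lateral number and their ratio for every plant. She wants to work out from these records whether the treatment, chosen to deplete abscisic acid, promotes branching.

Start with how the root was built. It has a length P present at transfer, carrying A laterals, and a length G added later, carrying B. Her ratio is therefore

D = (A + B)/(P + G).

Fluridone changes three terms. A rises, apparently because root auxin briefly increases. B falls, and G is reduced as elongation slows. A higher D cannot reveal which term was responsible.

Removing the denominator does not solve this. Writing Δ for the treated mean minus the control mean gives

Δtotal = ΔA + ΔB.

With opposite signs, these can sum to zero. Using B alone discards the induction altogether. She must therefore estimate ΔA and ΔB individually.

To do so, she locates the original tip from the first photograph, counts on both sides, and reports A, B, P and G for each treatment. Because P was set before exposure, a positive ΔA means more emerged laterals on comparable tissue.

Days three to four are a sensible main comparison, subject to her own daily curves. By day six, the terms also reflect prolonged carotenoid deficiency.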